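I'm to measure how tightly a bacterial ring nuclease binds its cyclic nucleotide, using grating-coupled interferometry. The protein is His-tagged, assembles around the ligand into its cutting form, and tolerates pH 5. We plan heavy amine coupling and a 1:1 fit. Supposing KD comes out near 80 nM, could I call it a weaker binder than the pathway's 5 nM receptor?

The fit gives one name, dissociation, to everything leaving the chip. Any total credited to one contributor flatters it when others are present. Protein assays on isolated fat cells do this: leftover albumin from the buffers gets counted as cell protein.

My uninvited contributor would be catalysis. Crowded subunits could assemble, cut the ligand and shed the pieces, inflating the off-rate and KD. That probably explains why dense SPR surfaces can understate such an enzyme's affinity about fiftyfold, with no evident tightening from assembly. Here it's a suspicion, but enough to leave the ranking open.

I'll couple six twofold dilutions, from 1 µM to about 30 nM, and run native ligand and a non-cleavable analogue on each. Turnover should make only the native KD fall with density. I'll compare its low-density plateau with the receptor's value, once the analogue agrees.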